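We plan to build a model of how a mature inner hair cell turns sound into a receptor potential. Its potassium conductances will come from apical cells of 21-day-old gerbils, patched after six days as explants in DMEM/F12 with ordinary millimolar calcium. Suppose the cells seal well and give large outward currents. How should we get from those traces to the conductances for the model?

The outward current of a mature cell arises from fast BK channels and slower potassium channels. After leak subtraction,

I(t) = I_BK(t) + I_slow(t).

Late in a step, the sum can be large even if I_BK is zero. At 1.0 ms, near −25 mV, little slow current has activated, so

g_BK ≈ I(1.0 ms)/(V − E_K),

where V is the membrane potential and E_K is the potassium reversal potential. This estimates the BK conductance active at that moment.

In your medium, that term disappears by about day 5 while the slow term persists. Millimolar calcium suppresses the resting transducer current, which helps maintain BK. Your model would therefore describe a regressed cell. On thinner evidence, the immature inward rectifier I_K1 can also return, so look for it with hyperpolarising steps from −64 mV.

If you need culture, buffer calcium to about 40 µM to retain BK longer, and compare both currents with acute tissue and equally old untreated cultures. Fit the model to cultured cells only if they match acute ones. Otherwise, fit it to acute recordings.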